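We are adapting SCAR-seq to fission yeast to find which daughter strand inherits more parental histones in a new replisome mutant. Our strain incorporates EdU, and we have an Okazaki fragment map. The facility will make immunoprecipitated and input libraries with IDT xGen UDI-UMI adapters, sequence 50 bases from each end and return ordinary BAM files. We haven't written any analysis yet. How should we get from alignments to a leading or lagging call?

The delicate step is going from the strand a read aligns to back to the strand you captured. An alignment does not record that relationship, which is set by the preparation and by which mate you count. Assume it wrongly and you get an equally tidy result with the opposite meaning.

You would naturally take read 1 to match the EdU-labelled strand, as Y-adapter diagrams suggest. Yet SCAR-seq with xGen UDI-UMI adapters is reported to return its complement, so the usual (F − R)/(F + R) would have you blame the wrong recycling pathway. The cause is unknown and the evidence slight, so in an adapted protocol this remains a suspicion to test.

Count forward and reverse read 1 alignments as F and R, normalise, subtract the stranded input and set negative values to zero. Then use (R − F)/(R + F), with no other strand swap, and average around your initiation zones. Negative on the left and positive on the right should now mean leading. To confirm it, put a known leading-biased sample, such as H4K20me2 from MCM2-2A mouse stem cells, through the same adapters, strand capture and counting code. If it comes out mirrored, reverse the sign before making the call in yeast.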